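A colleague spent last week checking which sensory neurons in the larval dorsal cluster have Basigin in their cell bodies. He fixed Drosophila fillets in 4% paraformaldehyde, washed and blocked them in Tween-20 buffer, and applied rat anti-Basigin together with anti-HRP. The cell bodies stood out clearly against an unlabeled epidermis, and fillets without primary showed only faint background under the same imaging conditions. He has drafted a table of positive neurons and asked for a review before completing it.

The protocol suits the question, and he should finish the table from the images he has.

Staining order becomes a concern with this antibody when someone needs to detect Basigin in epidermal cells. Prior fixation can eliminate that signal while sparing the neuronal signal, which makes neurons a misleading positive control. Such work calls for a 15-minute primary incubation on unfixed fillets. His table, however, covers neuronal cell bodies, and conventional fixation is adequate for those. He has also used Tween-20, which the rat antibody is reported to need instead of Triton X-100. Repeating the work on live tissue is unnecessary, and it would miss any protein inside the cell bodies.

He should continue identifying each neuron by its position and shape in the HRP channel, comparing its Basigin signal with the no-primary background, and checking that the calls agree across segments and animals. Acquisition settings should stay constant. The accompanying text can report which neurons stain, without treating the dark surroundings as evidence about epidermal expression.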